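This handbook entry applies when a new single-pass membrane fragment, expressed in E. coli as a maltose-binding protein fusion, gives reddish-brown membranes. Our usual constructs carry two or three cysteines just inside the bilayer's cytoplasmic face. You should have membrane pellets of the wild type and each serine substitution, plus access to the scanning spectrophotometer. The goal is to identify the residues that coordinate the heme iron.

A quick assignment from one detergent can report one cysteine ligand where there are two, because heme may stay attached after detergent disrupts its coordination.

1. Make Triton X-100 fresh, since peroxides distort heme spectra.
2. Solubilize half the wild-type membranes in 1% Triton and half in 2% dodecyl maltoside for one hour at 4°C. Sharing a batch excludes differences in expression.
3. Clarify and purify on amylose at 0.1% and 0.2% detergent, respectively, to keep the fusions soluble.
4. Use matching elution buffers as blanks. Assay protein separately, because Triton obscures 280 nm.
5. Compare shapes. Twin bands around 370 and 450 nm suggest two thiolates, whereas one at 370–385 nm suggests one thiolate or free hemin.
6. Purify mutants and wild type together in the detergent that preserves six-coordination, so that ligand loss is visible.
7. Confirm association by gel filtration and thiolate ligation by electron paramagnetic resonance, since absorbance is only suggestive.

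Record both outcomes. Our preference for Triton has a narrow basis, and native membranes may differ from either detergent.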